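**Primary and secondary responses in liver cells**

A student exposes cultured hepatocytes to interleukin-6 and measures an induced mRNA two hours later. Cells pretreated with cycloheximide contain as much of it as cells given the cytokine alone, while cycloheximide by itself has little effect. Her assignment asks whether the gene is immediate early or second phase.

She cannot tell yet. RNA can keep accumulating under cycloheximide and erase an earlier deficit, even when the drug alone does little. She should find the transcript's first rise, then repeat all treatments there and later. Using linear values, inhibition is 1 − (combined − untreated)/(cytokine alone − untreated).

By convention, staying under 20% from onset indicates immediate early, whereas an early 20–80% loss indicates probable second phase despite recovery. Evidence for this masking comes from one cell system, so she should plot her own time course to look for it.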